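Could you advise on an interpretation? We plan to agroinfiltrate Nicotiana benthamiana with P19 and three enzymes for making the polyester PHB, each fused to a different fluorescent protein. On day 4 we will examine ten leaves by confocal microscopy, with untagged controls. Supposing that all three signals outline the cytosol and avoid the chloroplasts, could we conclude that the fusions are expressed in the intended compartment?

One early look at this pathway does give me pause, since a customary stopping point can make slow success resemble failure. Phage selections ended after a few rounds can miss sugar-binding proteins that are still too rare to pick. Likewise, cytosolic PHB can be undetectable on days 3–5, probably because it accumulates slowly, so polymer measurements call for re-infiltration on day 5 and harvest on day 13.

But the mistake needs a lagging signal whose absence you take for inability. You would be seeing the tagged proteins directly, and no polymer has to form for that. So yes, those images would support cytosolic expression. Day 4 falls within the usual fluorescence peak, so infiltrate once and image as planned.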